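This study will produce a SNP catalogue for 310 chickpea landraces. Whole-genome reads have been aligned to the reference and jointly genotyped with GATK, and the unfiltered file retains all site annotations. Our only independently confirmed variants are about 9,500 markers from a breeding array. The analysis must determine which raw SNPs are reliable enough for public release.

A catalogue recalibrated hastily against every array marker could contain many false SNPs. Some confirmed markers will be badly measured in our reads, so the model would learn their faults, and a 99.9% tranche would relax its cutoff to keep them. We will therefore pull the marker records from our raw calls and exclude any with QD < 2, FS > 60, MQ < 40 or SOR > 3, checking these thresholds against our distributions. VariantRecalibrator will score the unfiltered callset using only the retained markers for training and truth. Both roles need cleaning, because the truth sites set the cutoff.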